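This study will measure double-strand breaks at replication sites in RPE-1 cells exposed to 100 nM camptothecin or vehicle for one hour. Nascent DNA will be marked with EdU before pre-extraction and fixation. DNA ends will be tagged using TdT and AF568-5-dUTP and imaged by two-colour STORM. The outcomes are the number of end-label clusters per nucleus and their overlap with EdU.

Counts will be analysed only after labelling has been optimized for the number of ends detected. Conventional one-hour reactions rich in natural dNTPs lose signals, probably because those nucleotides are added faster and form tails lacking dye.

The starting condition will be 50 µM AF568-5-dUTP and 10 µM total dNTPs for 12 hours at 37 °C in a light-tight humid chamber. Washing, blocking and EdU detection will follow. Because this condition has only qualitative support, incubation length and dNTP concentration will be varied across identically treated coverslips. We will adopt a setting on the plateau of background-subtracted counts, with low no-TdT signal. Absolute efficiency will remain unknown.

To account for crowding, one channel's clusters will be randomly repositioned within each nucleus 20 times. Enrichment equals observed overlaps divided by mean randomized overlaps, with 1 indicating chance. Vehicle cells provide the reference, since undamaged replication sites also label.

For specificity, overlap with Ku should rise after a known break inducer, but not after fork stalling with 1 mM hydroxyurea for four hours.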